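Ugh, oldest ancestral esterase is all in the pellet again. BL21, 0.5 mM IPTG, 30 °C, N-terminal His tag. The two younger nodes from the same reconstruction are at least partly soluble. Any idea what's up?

My best bet is errors in the reconstructed sequence, since the oldest node is the least certain and its younger relatives tolerate the same conditions. In order, I'd consider these:

- Misaligned loops may have added spurious residues. Compare its length with the younger nodes and modern esterases, and look for insertions interrupting helices or strands in an AlphaFold model. If you find them, realign with MAFFT L-INS-i and PRANK, reconstruct gaps explicitly, and drop poorly supported segments.
- It may just fold slowly. Induce at OD600 0.6 with 0.1 mM IPTG and grow overnight at 16 to 18 °C.
- Some core residues or the termini may be wrong. Remove any leftover signal peptide, and at buried sites with posterior probability below about 0.8, consider the residue from the nearest soluble node.

Check the length today, since it takes minutes, then run the cold induction with a younger node as control. Assay the cleared lysate with p-nitrophenyl acetate or butyrate against an empty vector, because activity can reveal soluble enzyme that a gel misses. If there is some, scale up.

If the sequence looks sound but stays insoluble, try an MBP fusion or GroEL/ES coexpression. Keep refolding from 8 M urea as the last resort.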